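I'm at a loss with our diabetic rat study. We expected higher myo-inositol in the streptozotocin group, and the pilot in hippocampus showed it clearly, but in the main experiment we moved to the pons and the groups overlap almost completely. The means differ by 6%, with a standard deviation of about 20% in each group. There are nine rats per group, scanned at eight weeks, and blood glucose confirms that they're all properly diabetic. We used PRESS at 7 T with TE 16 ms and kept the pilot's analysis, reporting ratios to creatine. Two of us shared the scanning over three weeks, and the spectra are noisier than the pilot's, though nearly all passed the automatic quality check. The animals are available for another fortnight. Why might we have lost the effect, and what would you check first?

My best bet is that measurement scatter is hiding the effect. The pons is deep and hard to shim, and your 6% difference has a 95% confidence interval of roughly -14% to +26%, so a sizeable rise remains possible.

First, plot myo-inositol/creatine against linewidth, signal-to-noise, operator and date, marking the groups. Inspect spectra and voxel positions blind, since automatic checks pass plenty of poor data. A trend with quality points to acquisition, while an operator offset suggests placement or shimming. If you saved individual averages, realign them and refit.

Next, check the denominator, because creatine may be noisy or have risen too. Reference both metabolites to unsuppressed water if you have it. Also make sure glucose is in the basis set, since it overlaps myo-inositol and will be high in these rats.

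Finally, the pons may simply respond less. To test that, rescan both regions in one session, with one operator and the groups interleaved. Use local shimming, saturation bands, a water reference and about twice the averages for the pons. Scan two rats twice first to check repeatability, aiming for 10% or better.

A hippocampal effect alongside tight, overlapping pons values would support a real regional difference. If the pons stays noisy, rapidly freeze both regions at the endpoint for a myo-inositol assay.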